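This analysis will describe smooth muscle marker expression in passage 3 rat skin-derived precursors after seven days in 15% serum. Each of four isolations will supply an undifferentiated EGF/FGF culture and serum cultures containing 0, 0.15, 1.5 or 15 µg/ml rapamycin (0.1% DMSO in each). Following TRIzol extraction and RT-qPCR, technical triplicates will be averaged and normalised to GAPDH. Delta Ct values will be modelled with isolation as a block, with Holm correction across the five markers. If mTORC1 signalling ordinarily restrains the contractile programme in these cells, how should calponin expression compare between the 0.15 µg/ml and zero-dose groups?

Calponin expression should be higher with 0.15 µg/ml rapamycin than in the zero-dose serum cultures, giving a lower delta Ct. This dose is about 160 nM, ample to inhibit mTORC1 and release the proposed restraint on contractile genes. A week in DMSO might influence differentiation, but both groups receive the same low 0.1%, so the solvent cannot account for a difference between them. The contrast will be estimated within isolations and reported as a fold change with its confidence interval, with one cycle representing roughly a doubling. An increase that survives Holm correction will be read as support for mTORC1 restraining calponin expression during serum-driven differentiation.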